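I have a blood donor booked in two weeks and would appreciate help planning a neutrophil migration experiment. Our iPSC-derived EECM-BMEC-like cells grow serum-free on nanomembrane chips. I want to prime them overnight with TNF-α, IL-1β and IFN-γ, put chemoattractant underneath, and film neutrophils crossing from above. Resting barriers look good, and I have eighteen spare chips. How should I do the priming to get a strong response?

Most people would first try a few ng/ml of each cytokine, as they would for umbilical vein cells. Your cells can start disappearing at only 50 to 100 pg/ml, and even 25 pg/ml usually breaks the barrier. Large holes may erase the attractant gradient, leaving you filming neutrophils on bare membrane.

1. Divide the spare chips among 0, 1, 10, 25, 50 and 100 pg/ml per cytokine. Treat from above for 16 to 20 hours in your normal medium.
2. Before doing anything else, look over each whole living monolayer in phase contrast. Note whether any gaps exceed one cell in size, and reject doses that produce such gaps.
3. Run a one-hour lucifer yellow assay, since a covered membrane can still leak.
4. Stain ICAM-1 and nuclei, comparing both with that day's untreated chips.

I expect you will settle near 10 pg/ml, and even 1 pg/ml can increase migration substantially. That expectation comes from just one stem cell line, so trust your pilot if it differs. On the donor day, check coverage again and keep priming apically, because basal dosing tends to give less migration.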